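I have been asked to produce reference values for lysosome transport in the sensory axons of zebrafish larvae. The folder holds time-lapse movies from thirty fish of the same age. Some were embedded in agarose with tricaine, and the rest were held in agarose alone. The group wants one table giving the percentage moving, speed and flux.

I should sort these by tricaine exposure before averaging anything. In worm touch neurons, levamisole roughly doubles the share of mitochondria that move while slowing their anterograde travel. That evidence is narrow and predicts neither size nor direction for fish lysosomes, but it means I cannot assume an immobilizing drug is neutral. A pooled value might depend on how many fish happened to be anesthetized.

Embedding is common to both sets, so I can test the drug by imaging siblings with and without it in identical agarose. I will fix the axon segment, duration and displacement cutoff, then confirm that twitching does not pass as transport and that dim lysosomes show up equally well.

For each fish I need moving count over total, speed, and flux, calculated as 100 times the moving count divided by hours times micrometers. Speed and flux get split by direction, and a pilot will set the sample size. The reference table will use stable drug-free recordings, with tricaine values listed separately by dose and exposure.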